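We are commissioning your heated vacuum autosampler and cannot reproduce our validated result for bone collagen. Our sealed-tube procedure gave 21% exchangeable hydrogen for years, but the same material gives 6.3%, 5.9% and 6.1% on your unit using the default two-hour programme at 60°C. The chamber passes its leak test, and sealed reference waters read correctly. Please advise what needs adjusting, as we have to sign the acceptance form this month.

Probably nothing needs adjusting. Roughly 5 to 10% can be normal for bone collagen equilibrated online for two hours at 60°C. Offline methods tend to read higher, possibly because adsorbed water counts as exchangeable hydrogen. Your tight replicates fit a difference in method, but not every laboratory gets such low fractions, so please verify the result. The sealed waters verify the reactor and calibration, but they do not test equilibration.

For acceptance, compare non-exchangeable δ²H for two or three collagens by both methods, using each method's own fraction. Applying 21% to the online data could bias results by tens of per mil. Include open keratin standards, and check that both calculations use the same fractionation factor. If the methods agree within about 3 to 5‰ and the standards read correctly, keep the default programme.

If they disagree, check the following:

- Repeat the tube method with longer, warm vacuum drying and see whether the fraction falls. Your 21% is close to the theoretical figure for collagen, but that alone does not exclude retained water.
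- Confirm that the pump is isolated and helium flow is off during equilibration, and that the syringe is clear. Pressure should rise on injection and hold. If it doesn't, check the valves and look for cold fittings where water could condense. Try doubling the dose within the permitted volume, since a higher fraction then points to insufficient water or dilution by residual moisture. Keep the chamber closed until analysis, because room air quickly removes the label.
- To test for incomplete exchange, run your collagen in triplicate, in loosely folded capsules, with both waters at your sealed-tube temperature, or about 105°C if the unit's rating permits. Compare two hours, six hours and overnight, keeping the drying step fixed. If the fraction rises and levels off, and δ²H agreement improves, adopt the shortest time on that plateau.

Please hold off signing until the δ²H comparison passes. If it remains unresolved, send us the pressure and temperature logs, request a service visit and a written extension, and keep reporting with your sealed-tube procedure.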